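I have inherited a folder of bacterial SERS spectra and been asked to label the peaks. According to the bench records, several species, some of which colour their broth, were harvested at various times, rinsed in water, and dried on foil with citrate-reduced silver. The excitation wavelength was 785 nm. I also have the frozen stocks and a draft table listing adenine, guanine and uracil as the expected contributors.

That table assumes rinsing disposed of the pigments. It only disposed of what was outside the cells. Drying seems to let their contents out onto the silver, so a metabolite that is normally exported could be my strongest signal.

Could I just flag the coloured cultures? No, because colour shows what has accumulated in the liquid, whereas I am probably seeing what the cells contained when collected. A *Pseudomonas aeruginosa* strain can give mostly pyocyanin at about 6 hours and almost none at 3 or 24 hours, despite a blue-green final broth.

So I need pigment standards alongside the nucleobases, all on our colloid, and I need to match entire patterns. I will regrow each producer from a fixed inoculum, sample early exponential, late exponential and stationary phases at equal cell density, and run triplicates on three days. Colloid, medium, filtered last wash and supernatant from an undried cell–colloid mixture will be my controls.

This explanation is inferred from limited work, and isolates differ. My labels stay provisional until those checks agree.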